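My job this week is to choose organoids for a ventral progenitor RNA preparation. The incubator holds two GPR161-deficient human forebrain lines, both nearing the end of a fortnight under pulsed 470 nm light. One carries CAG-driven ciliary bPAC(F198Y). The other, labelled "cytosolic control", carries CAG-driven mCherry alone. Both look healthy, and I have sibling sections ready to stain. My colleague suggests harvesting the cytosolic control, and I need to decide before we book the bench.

I need to know which of these lines has been making extra cAMP. A cytosolic control can be a poor source of ventral cells when it contains active bPAC, since weeks of strong cAMP production can reverse the mutant's ventralisation from outside the cilium. This control contains only mCherry. It has no added cyclase for the light to activate, so my colleague's suggestion is sound.

I expect the mCherry organoids to retain the ventral character caused by losing GPR161, and the lit ciliary bPAC organoids to have fewer of the cells we want. I will harvest the mCherry line.

The preparation can follow our normal routine. I will stain the sibling sections for NKX2.1 and NKX2.2 to estimate the ventral share, with FOXA2 and GSX2 to describe the region. Then I will collect age-matched organoids, keep separate differentiations as separate replicates, and extract the RNA. The sample sheet will record the reporter and light schedule. Nothing here calls for a light titration or an extra pilot, so I am booking the bench.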